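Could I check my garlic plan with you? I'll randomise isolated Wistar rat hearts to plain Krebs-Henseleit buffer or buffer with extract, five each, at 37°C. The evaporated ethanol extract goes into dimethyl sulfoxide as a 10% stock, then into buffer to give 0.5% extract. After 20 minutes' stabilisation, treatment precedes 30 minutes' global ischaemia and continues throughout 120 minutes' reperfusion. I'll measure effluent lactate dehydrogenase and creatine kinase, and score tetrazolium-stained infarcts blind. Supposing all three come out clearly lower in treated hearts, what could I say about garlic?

The solvent needs working out first. Taking a 10% stock to 0.5% extract is a twentyfold dilution, so the treated perfusate contains about 5% dimethyl sulfoxide, roughly 0.7 M. Control hearts receive none. A vehicle at 0.1% or less might reasonably be expected to do little, but this is fifty times that level.

At this concentration, dimethyl sulfoxide scavenges hydroxyl radicals, alters membranes and calcium handling, and can depress contraction, which reduces energy demand before ischaemia. It also adds roughly 700 mOsm/L to a buffer of about 290. Because it enters cells, the resulting water shifts are largely transient, but they are still a substantial stress just before flow stops. These actions could protect the heart or injure it, and could be as large as any plausible garlic effect. Enzyme release and tetrazolium staining all reflect the same cell death, so their agreement cannot identify which ingredient reduced it.

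The other materials matter less. Properly evaporated ethanol should leave little behind. The extract itself, at about 5 g/L, will be present in the effluent, where reactive garlic sulfur compounds could inhibit creatine kinase and possibly lactate dehydrogenase, making release look lower. Spiking known enzyme activities into each perfusate would check this. Such interference would not readily explain smaller infarcts, however, so the solvent remains the main problem.

The supposed result would show that garlic extract in 5% dimethyl sulfoxide reduced injury compared with plain buffer. It would not establish that garlic contributed, since the solvent alone could plausibly account for the protection. Before starting, add a randomised vehicle group with the same solvent concentration and timing, and judge garlic against that group. Preferably, also bring the solvent down to about 0.1%, which will require a much lower extract dose or a water-soluble preparation. Only protection beyond the matched vehicle could be credited to the extract, and then only in isolated rat hearts.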